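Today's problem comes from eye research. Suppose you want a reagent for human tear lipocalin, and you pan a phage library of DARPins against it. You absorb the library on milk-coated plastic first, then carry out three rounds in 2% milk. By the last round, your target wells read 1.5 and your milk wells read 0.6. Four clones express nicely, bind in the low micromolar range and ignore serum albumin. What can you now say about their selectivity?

The target is a lipocalin, and so is β-lactoglobulin, the main whey protein in cow's milk. Their sequences differ greatly, but they share a fold. With that in mind, a reading of 0.6 on milk deserves an explanation.

You may object that milk binders were absorbed away. That was the intention, but clones that recognise a relative in the blocker can survive, and may bind it as tightly as the target. Albumin is unrelated, so it cannot expose them. The evidence for such escapes is too thin to say how common they are, which is why you measure your own clones.

Put purified β-lactoglobulin first in your panel. Titrate it and tear lipocalin in twofold steps from about 0.08 to 10 µM, keeping the orientation and fitting model identical. Include the unselected scaffold. Now divide the Kd for β-lactoglobulin by the Kd for the target. An answer near one means no discrimination. If β-lactoglobulin binds while the albumin and scaffold controls stay negative, suspect a shared epitope, and consider reselecting in another blocker with purified β-lactoglobulin for counter-selection.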